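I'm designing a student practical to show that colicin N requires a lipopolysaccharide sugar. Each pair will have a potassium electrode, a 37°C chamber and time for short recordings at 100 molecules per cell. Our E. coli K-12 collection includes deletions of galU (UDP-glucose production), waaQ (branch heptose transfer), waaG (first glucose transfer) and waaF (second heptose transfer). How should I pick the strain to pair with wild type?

**Best answer:** Those deletions all affect one structure, but some prevent its assembly while others only restrict supplies or alter a branch. Partial losses can be nearly invisible when a response needs just a fraction of what is normally present. Pharmacologists meet this when an overexpressed, supposedly uncoupled adrenaline receptor still produces a strong calcium signal, probably through amplification.

Your cells carry around ten thousand lipopolysaccharides per added colicin. A supply mutant probably retains enough receptor, and your students would learn that the sugar hardly matters.

Choose a backbone transferase, preferably waaF. ΔwaaF and ΔwaaG give no efflux in short runs, whereas ΔgalU responds almost like wild type. Don't select by growth: ΔgalU and ΔwaaG both look partly sensitive, while ΔwaaQ looks sensitive despite reduced efflux. Before class, test your choice three times, with five billion washed cells in 6 ml and 0.83 pmol of colicin. Keep it only if its seven-minute trace matches that of untreated cells.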